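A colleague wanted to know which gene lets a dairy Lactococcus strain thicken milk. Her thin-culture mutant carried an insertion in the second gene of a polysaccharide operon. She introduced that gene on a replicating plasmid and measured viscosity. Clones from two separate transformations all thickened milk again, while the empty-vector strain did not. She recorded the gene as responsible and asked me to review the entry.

The assignment is premature. Even a replicating plasmid can restore downstream expression, apparently by recombining with the chromosome. Every clone may be affected, and the empty vector lacks the shared sequence to reveal this. Evidence for the mechanism is thin, so she should test her own strains.

She should measure downstream transcripts in the wild-type, mutant, empty-vector and rescued cultures used for viscosity. She should also test rescued clones for integration by vector-to-chromosome PCR, and for repair with primers outside the cloned region. Thickening with downstream genes still silent shows that her gene suffices. Restored expression implicates only the operon.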